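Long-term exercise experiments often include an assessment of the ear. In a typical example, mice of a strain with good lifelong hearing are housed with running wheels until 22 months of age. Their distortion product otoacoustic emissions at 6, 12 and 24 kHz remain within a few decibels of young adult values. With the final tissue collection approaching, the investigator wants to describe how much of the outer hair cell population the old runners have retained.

That description requires cell counts, especially toward the apex. Aging mice can maintain emissions with only a quarter to a half of the local outer hair cells remaining, even while the base looks healthy. Survivors may sustain the signal, or more basal cells may contribute. The explanation is unsettled, and these proportions rest on males of one strain, so examine your own animals.

Collect the recorded cochleae, along with young and middle-aged cochleae of the same strain. Stain whole mounts with phalloidin and for myosin VI. Image from apex to base, noting distance from the apex and including each tested place. Tally inner and outer hair cells separately per 100 micrometers, using extra fields in patchy areas. At each place, percent survival equals 100 × old density / mean young density.

Compare this figure with the amplitude change. If the two conflict, verify the map and adjacent fields, but never reject a count because the emission was normal. Without tissue, report only maintained amplitudes at the tested levels, adding that substantial cell loss remains possible.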